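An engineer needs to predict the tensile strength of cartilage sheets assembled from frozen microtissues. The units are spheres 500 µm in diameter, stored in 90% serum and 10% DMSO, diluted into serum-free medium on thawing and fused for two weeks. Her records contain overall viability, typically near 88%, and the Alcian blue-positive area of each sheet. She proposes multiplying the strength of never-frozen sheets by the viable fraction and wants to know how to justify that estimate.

Start with how the viability figure arises.

1. At uniform cell density, cell number is proportional to volume. If a sphere of radius R loses a shell of thickness t, its viable fraction is V = (1 − t/R)³.

2. Rearranging gives t = R(1 − V^(1/3)). With R = 250 µm and V = 0.88, t is about 10 µm. The same reading could thus mean scattered deaths or an entirely dead surface.

3. Spheres fuse at their surfaces. Two such shells would form a band about 20 µm thick without living cells to make matrix. These joints can remain poor in glycosaminoglycan throughout fusion and reduce the stained area. Since tension must pass through them, strength need not scale with V.

4. Her handling makes surface death plausible. Dilution removes DMSO and protein simultaneously, and outer cells meet the change first. The presumed injury is an abrupt loss of oncotic pressure, the osmotic pressure due to proteins.

5. The remedy is therefore to change one component at a time. Thaw at 37 °C and add each 1 mL to 10 mL of warm, DMSO-free medium containing 90% serum. DMSO falls elevenfold, to about 0.9%, while serum stays at 90%.

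6. Protein can now be reduced in stages. Use five minutes in warm 50% serum and five in warm 10% serum, then wash and resuspend in serum-free chondrogenic medium. Fuse at 2% oxygen, since 20% independently causes pale joints.

7. The geometry does not prove the mechanism, as additional washes also alter DMSO removal, and experimental support is slight. She should compare staged washing, direct dilution and never-frozen controls at matched donor, age and oxygen. Confocal live/dead imaging with an ethanol-killed control locates the deaths, and day-fourteen sections reveal the seams.

She should then measure strength directly on sheets with sound interfaces, rather than infer it from viability.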